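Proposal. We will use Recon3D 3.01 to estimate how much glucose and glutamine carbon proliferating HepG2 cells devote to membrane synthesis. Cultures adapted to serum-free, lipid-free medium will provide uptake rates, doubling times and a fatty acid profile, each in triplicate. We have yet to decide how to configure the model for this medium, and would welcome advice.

Review. Most readers would worry about unmodelled serum lipids, but your cultures contain no serum. My concern is that you are tracing material into a product that the model describes only generically. If the real precursors never connect to that description, the product either comes from a fictitious supply or isn't made at all.

Both outcomes are possible with 3.01. Its membrane lipids carry Rtotal, Rtotal2 and Rtotal3 groups, none of which can be formed from the fatty acyl-CoAs it synthesises. With default sinks, those chains come from a triglyceride source, and you would underestimate the contribution of glucose and glutamine. With sinks closed, growth is zero.

Please state that you will close sinks and demands, permit only medium and oxygen uptake, and mend the connection before simulating. The basic patch reversibly pools cytosolic stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA, one of each, into four Rtotal-CoA, and makes all three Rtotal-CoA forms interconvertible. Replace the equal proportions with your measured profile, conserving CoA. Include only donors that the model can produce, since any residual linoleate entered from that profile would block the whole pool. Then demonstrate phospholipid synthesis and growth, and rule out ATP or carbon production without uptake.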